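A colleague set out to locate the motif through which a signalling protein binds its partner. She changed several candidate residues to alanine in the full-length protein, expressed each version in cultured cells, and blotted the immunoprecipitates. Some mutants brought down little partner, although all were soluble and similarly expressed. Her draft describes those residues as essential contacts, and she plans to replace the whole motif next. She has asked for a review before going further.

The draft could label a dispensable residue as essential. If the protein has an inhibitory phosphorylation site, a substitution hundreds of residues away can increase phosphorylation there and switch the protein off. Binding then falls while expression and solubility look normal. The decisive test is whether binding returns when that site cannot be phosphorylated.

1. Look up the protein's known inhibitory sites and match their numbering to the isoform used. If several are plausible, begin with those whose phosphorylation goes up as binding goes down.
2. Assemble wild type, the inhibitory-site alanine mutant, and each candidate on both backgrounds. That is 2n + 2 constructs for n candidates. Do this before replacing the whole motif, which would need the same pairing.
3. Process the set together. Blot the precipitates for bait, partner and the phosphorylated site, using the site mutant as the negative control for the site-specific antibody.
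4. Divide the partner and phosphorylation signals by recovered bait. Compare singles with wild type, but compare doubles with the site mutant. Relieving inhibition can raise binding by itself and could otherwise pass for rescue.
5. Interpret each pair. Raised phosphorylation with restored binding in the double indicates probable regulation. Partial restoration permits both regulatory and contact roles. Failure on both backgrounds fits a contact, provided misfolding is ruled out.
6. Test another partner to learn whether the defect is selective. Assay downstream signalling separately, because a protein can regain binding yet signal poorly, and a catalytically inactive one can bind well.

Support for this effect comes from mostly qualitative blots of one overexpressed protein, GEF-H1, so its frequency is unknown and her own panel must show whether it applies. Rescue would not explain why phosphorylation rose or where the partner binds directly. Nor would one dispensable residue make the entire motif dispensable.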